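How do you know that a cell stained with a macrophage marker is a macrophage? Put a mouse in the cold, and its brown fat accumulates dendritic cells bearing that very marker, F4/80. Measure division among the stained cells, and you are probably measuring mostly dendritic cells, while giving macrophages the credit.

Or take a young fruit fly larva. You silence a gene using moody-GAL4, known as a driver for glia on the brain's surface. At that age it also works in many glia deep inside, so your effect could come from either group. Both labels were trusted somewhere their exclusivity didn't hold. Keep them in mind for this plan.

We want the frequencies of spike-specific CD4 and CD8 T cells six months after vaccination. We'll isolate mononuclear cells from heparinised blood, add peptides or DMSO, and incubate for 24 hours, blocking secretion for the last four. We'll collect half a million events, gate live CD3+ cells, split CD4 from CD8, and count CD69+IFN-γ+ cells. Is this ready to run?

Notice that a staining rule is again supplying an identity, and whoever else satisfies it will be counted. IFN-γ corresponds to F4/80 or the driver, and the uninvited populations are MAIT, γδ and NK cells. You couldn't deduce this from flies, but during a day's culture, IFN-γ from true responders makes those cells produce it too. They can end up as most of the producers, so we'd overstate how much memory remains.

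There is also a twist: our target cells create the unwanted signal. It is therefore missing from the DMSO well and can't be subtracted. And CD69? The bystanders turn that on as well.

So change the plan before you run it. Either stimulate for about eight hours, or establish lineage first. Keep the CD3 gate, which removes NK cells. Take out TCRγδ+ cells, then MAIT cells, identified by Vα7.2 together with high CD161. Now gate CD4 and CD8, measure their IFN-γ+ fractions, and subtract controls gated in exactly that way.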